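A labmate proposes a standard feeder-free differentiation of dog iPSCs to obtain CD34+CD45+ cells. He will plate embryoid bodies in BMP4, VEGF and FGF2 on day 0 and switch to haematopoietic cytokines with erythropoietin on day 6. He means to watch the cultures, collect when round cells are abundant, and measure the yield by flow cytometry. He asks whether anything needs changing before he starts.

His cue for collecting needs to change. Round cells build up until day 18 and end up nearly all erythroid, while the CD34+CD45+ population shows up mainly on days 6–7 and is undetectable by day 9. He should collect on day 7, even if the wells look sparse, and plate more wells for more cells. Whether other lines or media share this window is unsettled, so he should count viable double-positive cells in replicate wells daily on days 5–9 and on his usual day. Until those counts favour another date, he should use day 7.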